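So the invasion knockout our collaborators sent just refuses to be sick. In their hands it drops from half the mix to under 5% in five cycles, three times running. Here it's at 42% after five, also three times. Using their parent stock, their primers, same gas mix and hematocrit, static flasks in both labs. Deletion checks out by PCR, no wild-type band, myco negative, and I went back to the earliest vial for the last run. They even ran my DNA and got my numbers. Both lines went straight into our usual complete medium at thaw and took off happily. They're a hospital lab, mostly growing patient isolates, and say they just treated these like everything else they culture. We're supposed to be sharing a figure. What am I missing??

My bet is serum versus Albumax. A lab growing patient isolates may well use human serum, and if your usual medium contains Albumax, you could both be saying "complete medium" and meaning different things. Losing an invasion ligand can cost little in Albumax and enough in serum to explain your whole gap, though not every ligand need behave that way. Ask for their exact recipe, including serum percentage and heat inactivation.

Next come the red cells. They may use fresher blood or different donors, and both storage and receptor levels affect invasion. Less likely, your knockout has compensated by switching ligands, although getting the same result from the earliest vial argues against that.

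Have them send medium and blood, and grow each line separately in each medium for two cycles to limit transient effects of switching. Then mix 1:1 and run the competition four ways, with each lab's medium on each lab's cells. Use early stocks and sample every cycle. Their numbers imply a cost of at least 45% per cycle against your 6%, so three cycles should give about 15% versus 45% knockout. If the defect follows the medium, put their serum into your base medium in place of Albumax to pin it down, then try a second serum pool. If nothing restores it, swap your current cultures and compare handling, especially synchronization and peak parasitemia.

Both results are probably right, and showing the two conditions side by side could make a better figure than the one you planned.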